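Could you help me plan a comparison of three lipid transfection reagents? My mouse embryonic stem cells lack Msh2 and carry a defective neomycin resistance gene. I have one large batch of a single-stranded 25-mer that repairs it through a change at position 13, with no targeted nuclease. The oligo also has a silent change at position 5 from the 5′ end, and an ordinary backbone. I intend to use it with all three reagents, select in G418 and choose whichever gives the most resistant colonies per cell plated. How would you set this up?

Your oligo is suitable as it stands. In cells like yours, a change at position 5 is usually lost through internal cutting of the oligo, even when the central edit goes in. That matters when someone needs both changes in the same clone. Your readout depends only on position 13, so a colony counts equally with or without the silent change. Every reagent also gets the same oligo, which keeps the comparison fair. You need no internal protection.

1. Prepare one cell suspension and seed equal numbers into all wells. Allow at least three wells per reagent, so that you can see how much transfections vary.

2. Dilute the oligo once and give every test well the same amount. Form the complexes according to each supplier's instructions, and keep cell density and recovery time consistent.

3. Include a well without oligo for each reagent to reveal background resistance. Add an untreated well to confirm that G418 kills the parental cells.

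4. After recovery, count the viable cells from each well and replate a known number, sparsely enough for colonies to stay separate. Record the cell recovery too, since a harsh reagent may leave you few cells to work with.

5. Start selection at the same time in all dishes, using your established G418 concentration, and change the medium on a common schedule.

6. When the untreated cells have died and colonies are clearly visible, stain all dishes together. Count them with one size threshold, preferably with the labels hidden.

7. Divide colonies by cells plated and subtract the matching background frequency. There is no need to sequence position 5, as it does not enter this calculation.

8. Repeat on separate days and compare the reagents within each run.

Go ahead with the batch you have, and choose the reagent that consistently gives the highest frequency of resistant colonies.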